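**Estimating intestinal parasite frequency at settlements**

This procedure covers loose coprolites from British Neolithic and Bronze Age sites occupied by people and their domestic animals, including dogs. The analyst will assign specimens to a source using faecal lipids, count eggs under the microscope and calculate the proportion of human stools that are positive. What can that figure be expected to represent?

A figure calculated straight away could credit people with dogs' parasites. Specimens from these sites can combine human lipids with abundant dog DNA, whether through canine origin, ingested dog tissue or contamination.

1. **Sample every candidate's interior for host DNA.** An ordinary appearance is no guarantee of human origin.
2. **Shotgun sequence it with adjacent sediment and a blank, initially to 2–4 million reads.** The controls expose outside sources of DNA.
3. **Compare dog and human counts and ancient damage.** Damaged human reads with little dog corroborate the lipids. Undamaged dog reads, or comparable blank levels, suggest contamination.
4. **Flag inconclusive cases.** Similarly high dog counts in sediment leave the source unresolved, since deposits may contain faeces. Insufficient host reads mean that the assignment depends on lipids alone.
5. **Set aside specimens whose damaged dog reads clearly exceed human reads and controls.** This pattern favours a dog. Record both results, mark them possibly canine and remove them from both the numerator and the denominator of the human figure.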